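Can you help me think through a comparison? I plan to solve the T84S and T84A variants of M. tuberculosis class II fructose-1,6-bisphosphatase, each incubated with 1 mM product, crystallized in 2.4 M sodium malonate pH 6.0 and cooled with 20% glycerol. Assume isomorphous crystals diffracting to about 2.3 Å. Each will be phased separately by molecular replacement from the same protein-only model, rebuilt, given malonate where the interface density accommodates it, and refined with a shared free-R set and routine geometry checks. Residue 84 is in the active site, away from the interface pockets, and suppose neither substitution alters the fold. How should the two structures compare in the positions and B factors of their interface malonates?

I start from what an interface malonate sees. With the same fold, lattice and mother liquor, and residue 84 some distance away, its contacts should be the same in both variants. At 2.4 M, its occupancy should be similar too.

I do wonder whether glycerol could be mistaken for malonate, since 20% is roughly 2.7 M and the two are similar in size at 2.3 Å. That could affect the label on a weak site, so I'd inspect omit density and look for sensible carboxylate partners. But both crystals get the same treatment, so I see little reason for it to create a difference between them.

I also consider that B factors absorb differences in crystal order and cooling. An overall offset of several Å² or more would be unsurprising, so I'd compare each malonate with its surrounding protein atoms.

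I expect the well-ordered malonates to occupy the same pockets with the same contacts, superimposing within roughly a few tenths of an ångström. Their B factors should be similar after allowing for the overall offset, and probably somewhat above those of neighbouring residues. A weak site may differ in orientation or be modelled in only one structure, and I wouldn't attribute that to the substitution.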